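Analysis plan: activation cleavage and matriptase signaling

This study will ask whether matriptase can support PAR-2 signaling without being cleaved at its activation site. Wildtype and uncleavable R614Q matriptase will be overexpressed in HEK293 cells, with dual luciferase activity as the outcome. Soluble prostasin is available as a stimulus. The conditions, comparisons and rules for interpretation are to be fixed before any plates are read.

Primary condition. The conclusion will rest on cells coexpressing active, membrane-anchored prostasin and HAI-1. R614Q signals under these conditions in HEK293 cells but remains silent with soluble prostasin that stimulates wildtype. A design using soluble protein alone would thus pass its positive control and still give the wrong answer.

1. Transfection. Each well of a 24-well plate will receive 100 ng each of full-length active prostasin, matriptase, HAI-1 and PAR-2 plasmids, 50 ng of serum response element firefly reporter and 20 ng of Renilla reporter. The HAI-1 amount will be identical in all conditions.

2. Controls. Wildtype matriptase will be the positive control. Negative controls will comprise catalytically dead S805A matriptase with active prostasin, inactive S238A prostasin with each test matriptase, and each protease alone. All of these negatives are expected to lie near background.

3. Secondary condition. Parallel wells on the same plate will receive soluble prostasin in place of the prostasin plasmid. Both delivery formats will have matching wells without matriptase.

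4. Calculation. Firefly activity will be divided by Renilla activity for every well. Fold induction will be the mean ratio with matriptase divided by the mean ratio in the matching wells without it. Only modest induction is anticipated with coexpression.

5. Interpretation. An R614Q response above the negative controls will indicate signaling without activation cleavage. A response confined to cotransfected wells will mean that the soluble assay misses real activity. Silence with soluble protein alone will not count as proof that cleavage is required.

6. Reporting. Similar R614Q and wildtype values will not be described as equivalence, because a difference could be obscured by weak induction and by HAI-1, which inhibits cleaved matriptase but seems to spare the zymogen. The reported endpoint will be whether R614Q supports signaling in the primary condition.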